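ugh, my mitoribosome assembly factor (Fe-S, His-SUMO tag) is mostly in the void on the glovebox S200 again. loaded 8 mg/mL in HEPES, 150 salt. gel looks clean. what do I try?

I'd first try 500 mM NaCl, 10% glycerol and 2 mM fresh DTT from lysis onward, and load at 1 to 2 mg/mL. My best bet is bound RNA, with low salt making things worse. Ribosome assembly factors readily pick up E. coli RNA, which a Coomassie gel won't show.

Before another prep, scan the void fraction in a sealed cuvette. An A260/A280 near 0.6 is clean protein, and although a cluster raises that somewhat, 1 or above points to nucleic acid. If it's high, treat the lysate with Benzonase at about 25 U/mL and 2 mM MgCl2 before raising the salt, which inhibits the enzyme. Then wash the nickel column with 10 column volumes of buffer containing 1 M NaCl.

If the ratio is fine, suspect aggregation during concentration. Run fresh, unconcentrated eluate in the high-salt buffer, since diluting existing aggregate often won't reverse it. If that gives a proper peak, use several dilute injections and concentrate only as far as you need, mixing between short spins.

The other likely cause is incomplete cluster loading. Compare A410/A280 in the void with whatever runs at the right size. A pale void and a browner included peak suggest that apoprotein is aggregating. Express at 16 to 18 °C with added iron and cysteine, ideally with isc coexpression or in an iscR deletion strain. If you reconstitute chemically and the void is very dark, suspect iron sulfide colloids, and add less iron and sulfide, more slowly.

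Keep any included peak from this run and reinject some tomorrow. If it stays put, you have stable protein and scaling up may be enough. Leave SUMO on while troubleshooting, then test cleavage on a small aliquot, because the tag can keep misfolded protein soluble.

If everything still lands in the void, check that the construct omits the mitochondrial targeting sequence, trim predicted disordered ends, or coexpress a known binding partner.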